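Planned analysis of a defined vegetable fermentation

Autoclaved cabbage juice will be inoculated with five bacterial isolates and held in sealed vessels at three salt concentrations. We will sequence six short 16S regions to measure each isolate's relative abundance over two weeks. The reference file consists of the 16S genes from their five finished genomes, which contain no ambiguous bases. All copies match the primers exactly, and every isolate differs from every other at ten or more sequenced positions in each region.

The natural first choice is to assign each read to its best-matching isolate and tabulate the counts, and we will do exactly that.

Best matches mislead when several candidates are identical over the bases read. This is common in large, unclustered 16S databases, where even six regions leave most entries without a unique signature and results have to be reported as groups. Our vessels contain five known isolates, and the reference file holds only their genes. Each isolate amplifies in every region and differs from the others at ten or more positions that we read. A read from any one region therefore identifies its source. Similar entries in public databases are irrelevant, because those organisms are not candidates in this fermentation.

The analysis will proceed as follows.

1. We will separate reads by sample index and then by primer pair, remove the primer sequences, and apply our standard quality filter.
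2. We will align each read to the corresponding region of the reference genes and assign it to the isolate with the best match. Reads from different gene copies within one isolate will be added together.
3. Within each region, we will divide each isolate's count by its number of 16S copies, taken from its finished genome. We will rescale the five values so that they sum to one.
4. We will average these proportions over the six regions to obtain one composition for each vessel on each sampling day.
5. We will compare the time courses between salt concentrations, treating the vessel as the unit of replication.

The results table will have one row per vessel and day, and one column for each named isolate. The main figure will show the relative abundance of all five isolates over the two weeks, with a separate panel for each salt concentration.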